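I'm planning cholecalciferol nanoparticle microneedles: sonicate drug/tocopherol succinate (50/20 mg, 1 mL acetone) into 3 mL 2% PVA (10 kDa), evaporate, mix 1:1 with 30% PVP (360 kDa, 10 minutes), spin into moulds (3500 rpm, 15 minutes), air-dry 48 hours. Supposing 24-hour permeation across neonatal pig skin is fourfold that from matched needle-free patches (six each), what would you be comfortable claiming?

I'd be comfortable saying that the microneedles delivered about four times as much cholecalciferol across excised neonatal pig skin in 24 hours as the same formulation without needles. With six per group, that should stand clear of ordinary skin variability, and I'd give the confidence interval and absolute amounts alongside it.

I do pause at sonication followed by 48 hours of air-drying, since cholecalciferol is sensitive to light and oxygen. Could degradation produce the difference? The flat patches would have to end up with only about a quarter as much intact drug as the arrays. They share the formulation and processing, though, so losses should be similar. That would lower both absolute amounts and leave the ratio largely alone.

The result also makes physical sense. Cholecalciferol is very lipophilic and tends to lodge in the stratum corneum, while dissolving PVP needles release the dispersed drug beneath that barrier. Both groups contain the same nanoparticles and excipients, so I'd credit the fourfold gain to the needles.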